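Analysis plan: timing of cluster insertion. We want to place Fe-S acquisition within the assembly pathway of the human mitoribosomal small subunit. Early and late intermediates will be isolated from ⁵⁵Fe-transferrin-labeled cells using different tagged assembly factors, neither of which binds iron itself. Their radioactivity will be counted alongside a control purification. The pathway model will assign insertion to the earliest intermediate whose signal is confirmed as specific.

We will score an intermediate as positive when depleting all its cluster-ligating proteins, including any bound assembly factors, brings counts per input protein toward control levels. Lysate ⁵⁵Fe per milligram must remain similar, and blots will track particle recovery. Only iron lost on depleting ribosomal subunits from a still-recovered particle will inform timing.

Sensitivity to ISCU2 knockdown will not be required. That treatment drives mitochondrial iron accumulation and can inflate counts, making true carriers look negative and misdating insertion. Since reports disagree, we will first test its effect on our own lysates and control resin.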